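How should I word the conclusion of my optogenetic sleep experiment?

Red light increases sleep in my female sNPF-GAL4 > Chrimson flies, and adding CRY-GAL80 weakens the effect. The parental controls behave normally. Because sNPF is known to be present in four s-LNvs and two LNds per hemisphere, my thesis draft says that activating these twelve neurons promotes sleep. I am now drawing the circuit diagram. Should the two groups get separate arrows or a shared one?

Either diagram would credit twelve neurons that your driver may barely reach. In females, expect sNPF-GAL4 to label about zero s-LNvs and LNds, even with antibody-stained 40xUAS-mCD8::GFP. In males, expect under 0.5 of each per hemisphere. A driver need not follow its peptide's distribution.

The evidence is slim and concerns one line, so check yours before drawing. Fix females around ZT20, with and without the repressor. Identify clock neurons by Timeless and PDF, then score tagged Chrimson within them, alongside a GFP reporter cross. Use the mushroom bodies as your positive control, and report animals, hemispheres, cells identified and cells positive.

Test CRY-GAL80 separately with a driver that dependably labels these neurons. Their darkness in your flies cannot demonstrate repression if they were dark already.

Then look across the nervous system for other neurons that lose labeling when CRY-GAL80 is added, since they could explain your result. Undetectable Chrimson might still function, so clock cells remain possible. For now, write that the effect depends partly on cells targeted by both driver and repressor.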